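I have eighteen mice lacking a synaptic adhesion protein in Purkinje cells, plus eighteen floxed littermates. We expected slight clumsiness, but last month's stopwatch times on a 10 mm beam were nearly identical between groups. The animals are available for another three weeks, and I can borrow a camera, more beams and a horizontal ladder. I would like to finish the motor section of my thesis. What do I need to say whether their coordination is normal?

So far, you can say only that speed did not detectably differ. A mouse that struggles to walk a beam can sometimes pull itself along just as quickly, so repeat the test and record how each one gets across.

1. Pilot 12, 10, 8 and 6 mm beams with controls to confirm that they range from easy to hard. Keep the whole series, because a deficit may show only in the middle or at the thin end.

2. Train for two days. Film three trials per beam, starting with the widest, with the belly and hindlegs in view.

3. Give most care to classifying the clips, with genotypes hidden and rules written beforehand. Walking means that the belly stays clear and the paws step on top. Crawling means belly dragging or clasping the sides. Falls, jumps and rescues are failures.

4. Calculate each mouse's walked trials over all attempts, failures included. For each beam, tabulate genotype against whether the mouse walked most trials, and run Fisher's exact test at 0.05/4 = 0.0125.

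5. Measure time and hindlimb slips over the middle 70 cm, presenting walks and crawls separately. Dropping the crawls could remove your worst-affected mice, and clasping may leave fewer opportunities to slip.

6. Weigh the animals and test wire hanging, in case size or weakness explains any crawling.

7. Seek confirmation on the ladder. Examine short steps, interlimb coordination and rhythm even if speed and missteps look normal. For rhythm, calculate CV2 by averaging 2|b − a|/(a + b) over consecutive step times a and b.

Masking by crawling has been shown in just one line, and other labs' results are mixed, so compare crawled with walked times on the same beam in yours. Write "no impairment detected" only if style, failures, slips and times all match on challenging beams.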